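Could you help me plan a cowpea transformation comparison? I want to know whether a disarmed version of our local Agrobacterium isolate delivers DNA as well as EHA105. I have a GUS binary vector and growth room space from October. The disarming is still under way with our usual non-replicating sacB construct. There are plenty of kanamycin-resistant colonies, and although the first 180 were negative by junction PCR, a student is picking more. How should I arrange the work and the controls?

Your comparison depends on a deletion that the present screen may never deliver. In some strains a non-replicating donor gives no detectable crossovers, and those colonies may simply be naturally kanamycin resistant. Plate the parent on all planned antibiotics now, including the one for your binary vector, and have the student build a replicating donor. That should give recombination far more opportunities.

**First, make replacement visible.** A replicating plasmid confers resistance whether or not it recombines. Use a pVS1 backbone free of T-DNA borders, bearing sacB, eforRed and a separate resistance gene. Add approximately 1 kb arms matching the DNA beyond your outermost borders. Between the arms, place sfGFP and spectinomycin resistance, with a same-direction FRT site at each end of the pair.

**Second, recover the deletion.** Select electroporated cells for three days at 28°C, beginning with 100 µg/mL spectinomycin. Inoculate about eight colonies into individual antibiotic-free overnight cultures, since going directly to sucrose can give poor plasmid loss. Plate on M9 supplemented with spectinomycin and 10% sucrose. Discard red colonies, which still hold the backbone. Restreak the green ones on that medium, wait to be sure no red appears, and confirm by PCR from beyond both arms.

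**Third, finish the strain.** Supply Flp on an unstable plasmid. Choose clones that lose green and give a shortened amplicon, grow them unselected, and replica-plate to verify plasmid loss. Sequence the genome, expecting a single FRT scar in an otherwise intact Ti plasmid. Check that galls are absent, with the wild isolate as the positive control.

**Then compare delivery.** An absence of galls does not show that transfer still works. Put the same GUS vector into both strains, ensuring that the reporter has an intron to prevent bacterial signal. Match inoculum densities, randomize explants, include no-vector controls and repeat on independent days.

Experience with this deletion route is slight and its frequency is unknown. Keep October provisional until you have a PCR-confirmed replacement.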